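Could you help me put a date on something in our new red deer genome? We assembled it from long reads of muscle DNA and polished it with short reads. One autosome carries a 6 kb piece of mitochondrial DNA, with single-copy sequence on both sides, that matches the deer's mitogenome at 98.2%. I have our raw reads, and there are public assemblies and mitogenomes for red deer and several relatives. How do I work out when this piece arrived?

Compare that 98.2% with the identity of the same insertion in independent assemblies before you calculate anything. Assembly or polishing can apparently replace an old insertion's bases with those of abundant mitochondrial reads. A true 90% can become 98%, making the date roughly five times too young. Your flanks establish only the location. This mechanism is inferred, and most loci are unaffected, so test yours as follows.

1. Find the locus by its flanks in other red deer and their relatives. Score it absent only where the flanks join directly.

2. Align every copy to one mitogenome, concatenated twice to accommodate the circle. Identities should be nearly equal. If yours is several points higher, especially than copies from closely related deer, distrust it.

3. If copies disagree or you find no others, rebuild the interior from raw long reads anchored in the flanks, or sequence flank-anchored amplicons. Without corroboration, report the identity as unverified and the insertion as possibly much older than it looks.

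4. Bracket the age using several genomes, since introgression and assembly errors can mislead. Sharing puts the insertion before a species split, while an empty site suggests it came afterwards.

5. Date the corroborated sequence using alignments over 150 bp, without the control region. For an insertion under about 10 million years old and above 80% identity, reconstruct the clade's ancestral mitogenome, of age T. Where ancestor and modern mitogenome differ, find the fraction f of sites at which the insertion has the modern base. The age is (1 − f) × T. For an older insertion, use K/(Vmt + Vnuc), where K is the Kimura distance to mtDNA and Vnuc is about 2.2 × 10⁻⁹ per site per year. Obtain Vmt by averaging, over species pairs, that segment's distance divided by twice the divergence time.

6. Check the result against your bracket and a mitochondrial tree, and report a range. Believe a young date when independent sequences agree and close relatives have the empty site.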